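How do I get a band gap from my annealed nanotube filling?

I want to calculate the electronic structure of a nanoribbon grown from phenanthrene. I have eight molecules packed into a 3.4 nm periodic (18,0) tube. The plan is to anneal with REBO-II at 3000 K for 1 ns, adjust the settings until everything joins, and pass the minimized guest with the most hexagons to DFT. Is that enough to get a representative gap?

Your gap depends heavily on shape and edge termination, so settle those before DFT. Unmodified REBO-II will probably leave hydrogen blocking fusion. Driving it off until everything joins favors cages and tubelets, which score well on hexagons. Their gaps would reflect curvature and dangling bonds.

Generate candidates by softening C–H only slightly. In its B·exp(−βr) attraction, shift β from 1.4344 to around 1.54 Å⁻¹, making the bond about 3.8 eV. Sweep 1.50–1.57 at 0.01 spacing, allowing all detached hydrogen to stay and rebind.

Among the hexagon-rich products, export only open strips with about 0.26–0.31 bound hydrogens per guest carbon and a mean atomic distance of roughly 0.6–0.8 Å from the best-fit plane. Unfused, hydrogen-heavy material needs a higher β, whereas naked, curling edges need a lower one. Adding hydrogens afterward won't undo a closed carbon network.

Then relax the accepted strips with spin-polarized DFT and compute their gaps. Packing sensitivity is uncharacterized, so report the spread over several starts. These gaps describe plausible ribbons from a tuned model, which cannot predict the real product distribution.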